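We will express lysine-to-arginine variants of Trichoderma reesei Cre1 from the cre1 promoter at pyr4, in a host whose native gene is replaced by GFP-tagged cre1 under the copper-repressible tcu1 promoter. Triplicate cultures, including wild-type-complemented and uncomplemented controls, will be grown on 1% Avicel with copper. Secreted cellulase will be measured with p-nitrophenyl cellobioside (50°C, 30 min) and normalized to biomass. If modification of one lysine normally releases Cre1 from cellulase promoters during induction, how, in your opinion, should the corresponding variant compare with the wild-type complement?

I'll start at the cellulase promoters. Arginine keeps the positive charge but cannot accept the lysine modification, so if that modification releases Cre1, the variant should stay bound during induction. Less transcript should then mean less secreted enzyme.

Could leakage from tcu1 hide this? Copper may leave a little GFP-Cre1, but that protein would be released normally, leaving the sites available to the variant. A repressor that fails to let go should be largely dominant. The residual normal protein would have to rival the variant in abundance and compete effectively to erase the effect, which I think unlikely under copper repression. The wild-type complement shares the same leak, and GFP provides a check on it.

Next I follow the enzyme out of the hypha. Some binds to Avicel through its cellulose-binding module and is left in the pellet. A poorly producing strain leaves more Avicel undigested and should lose a larger fraction this way. That could exaggerate the deficit, but it would not plausibly reverse it. The free enzyme then releases nitrophenol from the cellobioside, reporting mainly Cel7A, with contributions from Cel7B and beta-glucosidase, so it remains a reasonable measure of induction.

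Finally, I divide by biomass. Residual Avicel would count toward dry weight, so I would use mycelial protein or DNA. A poor producer also grows less on cellulose, which can shrink the difference after normalization, particularly late in culture. Sampling while activity is still rising should preserve it.

I expect the variant to give lower, and probably delayed, cellulase activity per unit biomass than the wild-type complement, perhaps with slower growth on Avicel. The uncomplemented control should be similar to or higher than the complement, as should a variant that simply inactivates Cre1. Reduced activity would therefore fit a failure of release, although promoter occupancy would need to be measured to demonstrate that mechanism directly.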